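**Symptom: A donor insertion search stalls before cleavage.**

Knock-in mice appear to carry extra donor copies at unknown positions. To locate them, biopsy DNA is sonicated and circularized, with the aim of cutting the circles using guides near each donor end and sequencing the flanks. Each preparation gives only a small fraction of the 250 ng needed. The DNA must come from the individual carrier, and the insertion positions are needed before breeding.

Most people would take another biopsy and sonicate more DNA. That repeats the same proportional loss, and at recoveries below 1% each reaction costs tens of micrograms or more. The loss can depend heavily on fragmentation, whichever guides later cut the circles, so change that step first.

Transfer 3.5–4 µg per reaction into EDTA-free buffer and fragment it enzymatically, setting the time on comparable spare DNA to reach about 300 bp. Keep the adapter ligation, circularization and nuclease cleanups unchanged. A few micrograms handled this way can supply a full reaction.

Treat the first preparation as a test, since the size of the benefit is uncertain. Work out recovery as output mass over input mass. Multiply 250 ng by the number of reactions, counting controls, and divide by recovery. A new biopsy is warranted only when you hold less than that.

Then cleave with the donor guides and map the flanks. Check every hit by junction PCR, as more than half may fail. Repeats and long homology arms can prevent mapping, and copies lacking the guide sites stay invisible.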